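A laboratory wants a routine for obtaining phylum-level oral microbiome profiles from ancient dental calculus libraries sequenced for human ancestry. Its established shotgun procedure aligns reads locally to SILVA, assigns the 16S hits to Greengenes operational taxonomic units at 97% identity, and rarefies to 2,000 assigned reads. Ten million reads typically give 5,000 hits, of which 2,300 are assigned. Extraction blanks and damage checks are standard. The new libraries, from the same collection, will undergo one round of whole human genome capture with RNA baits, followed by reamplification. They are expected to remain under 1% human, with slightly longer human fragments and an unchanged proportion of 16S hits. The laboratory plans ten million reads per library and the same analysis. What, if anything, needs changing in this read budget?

The number we need is assigned reads, so let's start with the margin. Ten million reads give 5,000 hits, and 46% of those are assigned. If that falls below 40%, a typical library misses the 2,000 cutoff and drops out altogether.

Human reads won't use up that margin, since they stay under 1%. Slightly longer human fragments tell us little about the bacterial ones, and blanks and damage checks already address contamination and authenticity. With the proportion of 16S hits unchanged, it is tempting to stop there.

But a hit and an assignment measure different things. A local alignment needs only part of a read to resemble ribosomal sequence, whereas assignment needs a 97% match over essentially the whole read. More than half the hits already fail that second test. We could therefore keep all 5,000 hits and still lose usable reads, if capture changes what those hits are.

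Could it? Human ribosomal reads might hit SILVA and fail in Greengenes, though at this human content there should be too few to matter much. The microbial reads are the larger concern, because they are now whatever survived hybridization and washing. Whole-genome baits include ribosomal sequences that can retain molecules through short conserved stretches, however poorly the remainder matches a reference. The unchanged hit rate argues against strong enrichment, but doesn't show that the same molecules are retained. Reamplification then adds opportunities for errors and chimeras, which can pass local alignment yet fail at 97%. In a 60-base read, two mismatches are enough. It also adds duplicates, which supply no new information.

Longer bacterial fragments might help assignment, so a decline isn't certain. Still, nothing stated secures the 46%, and losing just over an eighth of the assigned reads exhausts the margin. At an illustrative 25%, we'd have 1,250 and need sixteen million reads merely to reach the threshold. Reporting only phyla doesn't rescue us, because the filtering comes first.

I would provisionally budget twenty million reads per captured library, which tolerates assignment down to about 20%. Before fixing that as routine, compare the first few libraries with their uncaptured counterparts, using unique assigned reads to set the final depth and checking that phylum proportions hold.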